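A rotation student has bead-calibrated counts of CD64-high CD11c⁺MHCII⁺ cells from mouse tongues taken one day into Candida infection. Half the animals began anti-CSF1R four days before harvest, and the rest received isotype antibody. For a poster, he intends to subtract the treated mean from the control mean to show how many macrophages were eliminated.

In tongue, this gate collects Langerin⁺ dendritic cells (L) alongside Langerin⁻ macrophage-like cells (P), because both can be CD64-high. Thus:

Control − treated = loss of L + loss of P.

Whatever happens in other organs, short blockade here removes most of L and barely changes P. The subtraction therefore mainly measures dendritic cell loss.

Instead, divide live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and compute 1 − (treated ÷ infected control) for each population. Expect values approaching one for L and near zero for P. Because evidence is slim, inspect confidence intervals for partial loss of P.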